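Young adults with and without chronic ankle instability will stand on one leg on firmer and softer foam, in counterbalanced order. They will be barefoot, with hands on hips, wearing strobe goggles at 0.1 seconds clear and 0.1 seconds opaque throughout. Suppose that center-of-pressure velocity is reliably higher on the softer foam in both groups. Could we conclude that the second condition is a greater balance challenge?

Model answer: Ranking conditions is risky when each step changes several properties, because their effects may offset one another. Strobe levels are an example. Raising them adds occlusion while slowing the flicker, and on a firm floor healthy sway plateaus by about 50% occlusion, while sway in ankle instability may even fall.

For that ambiguity to arise, however, the goggle setting must differ between conditions. Here every trial has 50% occlusion at 5 Hz. Only the surface changes, and foam softness does behave as a dose in both populations.

So yes, the softer foam is the greater challenge under this visual condition. Report the paired increase and its confidence interval for each group.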